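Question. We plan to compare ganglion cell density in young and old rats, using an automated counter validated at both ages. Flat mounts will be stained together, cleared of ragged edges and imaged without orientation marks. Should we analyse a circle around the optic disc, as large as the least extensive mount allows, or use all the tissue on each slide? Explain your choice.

Model answer. Miscounting in aged tissue is the obvious worry, but the validation covers it. More important is that preparation removes material from a particular place. When a target is unevenly spread, such losses make the remainder unrepresentative. In crabs, losing small hormone-rich parts of a storage organ during dissection can imitate hormone release.

Here the lost part is poor in cells, so the error runs upward. If old retinas need more tidying, their density will be inflated more, concealing any decline with age.

Choose the circle. Variable loss of periphery raises whole-mount density and lowers total counts, so both ages must be compared over the same anatomy. Use the largest disc-centred radius preserved in all mounts, exclude relief cuts from the area, and take one density per animal. Report whole-mount values alongside, and draw no conclusion about the excluded rim.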